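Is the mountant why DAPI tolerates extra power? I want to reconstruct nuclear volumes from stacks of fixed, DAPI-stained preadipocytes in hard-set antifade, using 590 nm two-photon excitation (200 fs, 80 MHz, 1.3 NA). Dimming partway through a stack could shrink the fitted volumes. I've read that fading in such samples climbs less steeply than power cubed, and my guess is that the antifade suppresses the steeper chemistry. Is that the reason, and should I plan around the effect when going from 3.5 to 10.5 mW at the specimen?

Plan around it, yes. Your tripling will speed fading about 3–9 times rather than 27, so allow for nine. Nobody has pinned down why. The mountant is one candidate, alongside DAPI itself, the wavelength and saturation.

For volumes, what matters is the signal lost while collecting enough photons. Fade three unused fields at each power, holding gain constant and avoiding clipping. Graph the surviving fraction against accumulated background-subtracted counts, divided by each nucleus's brightness in a quick initial 3.5 mW frame. Acquire your stacks at 10.5 mW only if that curve is no lower and the nuclei remain undamaged.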